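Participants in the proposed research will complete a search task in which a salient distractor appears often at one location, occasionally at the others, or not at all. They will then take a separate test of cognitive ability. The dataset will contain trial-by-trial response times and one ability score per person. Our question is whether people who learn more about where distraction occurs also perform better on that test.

Above all, we will control for capture, because suppression scores partly measure distractibility and inherit its correlates. Capture will be rare-location minus distractor-absent correct response time, and suppression will be rare-location minus frequent-location time, using non-overlapping rare trials. Alongside the raw correlation, we will correlate the residuals left after regressing suppression and ability on capture.

Next, since a small minority can create apparent reliability, we will recompute split-half reliability and both correlations without odd–even outliers (squared minimum covariance determinant distance above 13.8). A learning interpretation must pass both tests.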